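A mouse's faecal pellets can yield no colonies of a marked bacterium for weeks, while its gut still harbours that strain. The explanation is unknown, but pellet culture detects residents only when enough of them are shed.

T cells that kill a tumour can also fail a screen based on multiplying in its presence, possibly because division needs further signals. These cases share a logic: the test requires more than the property being sought.

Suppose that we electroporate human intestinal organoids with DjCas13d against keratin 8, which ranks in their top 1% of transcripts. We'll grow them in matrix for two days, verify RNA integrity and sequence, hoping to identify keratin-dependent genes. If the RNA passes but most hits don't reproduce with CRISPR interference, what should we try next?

Passing a check with an added requirement doesn't exclude the underlying activity, so revisit what was declared absent.

- Residence and tumour killing correspond to bystander RNA cutting.
- Shedding and division correspond to visible ribosomal RNA damage.
- Gut culture and killing assays correspond to measuring a bystander transcript's fate.

In transfected cell lines, DjCas13d aimed at abundant RNA can dysregulate hundreds of genes with ribosomal RNA intact. It may be inflating the list of keratin-dependent genes, although laboratories' findings conflict and organoids need separate testing.

Choose the enzyme by abundance, and repeat with hfCas13d and the same spacers. It generally achieves comparable depletion with far fewer changes. Add an untargeted reporter, and look for guide-dependent loss at 24 to 48 hours. If DjCas13d was responsible, many unconfirmed hits should vanish at similar knockdown. Pursue those that hfCas13d and CRISPR interference share.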